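On its first adult day, a fruit fly may already struggle to climb, although its gene knockdown was supposedly blocked until then. The repressor is only partly effective at 25°C, allowing damage during development.

Likewise, volunteers told to stop aiming deliberately in a reaching task probably continue slightly, inflating estimates of unconscious learning. Both cases assign a leftover activity's effects to something else.

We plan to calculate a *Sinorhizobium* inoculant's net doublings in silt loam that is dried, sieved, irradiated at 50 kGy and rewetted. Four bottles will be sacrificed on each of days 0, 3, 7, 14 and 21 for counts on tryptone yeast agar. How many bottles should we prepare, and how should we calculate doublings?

This plan also counts on a complete shutdown.

| Case | Suppression | Possible remainder | What is overstated |
|---|---|---|---|
| Flies | Repressor | Early knockdown | Adult damage |
| Reaching | Instruction | Aiming | Unconscious learning |
| Soil | Irradiation | Living residents | Inoculant growth |

Residents can multiply, so a blank on day zero cannot vouch for day 21.

Irradiation at 50 kGy may leave soil unsterile. *Deinococcus* can persist in dried soil, though how commonly is unknown. Prepare forty bottles, half uninoculated, and plate four of each at every sampling. Allow spares for an advance incubation test, autoclaving and retesting the batch if it fails. Identify colonies by strain-specific PCR, then calculate doublings as log2(fN/N0), where f is the confirmed fraction, N the total count and N0 the day-zero inoculant count, both per gram of dry soil.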